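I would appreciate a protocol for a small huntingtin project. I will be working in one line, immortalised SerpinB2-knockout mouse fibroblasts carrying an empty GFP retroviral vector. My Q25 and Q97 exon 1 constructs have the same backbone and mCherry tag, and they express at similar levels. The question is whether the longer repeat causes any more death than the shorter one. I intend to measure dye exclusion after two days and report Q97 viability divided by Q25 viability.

Your ratio is the right one for this question.

Control constructs become misleading denominators when you compare lines that tolerate them differently. Normal huntingtin is toxic to SerpinB2-knockout fibroblasts while sparing wild-type cells, and even mCherry alone harms the empty-vector derivative. A comparison of genotypes, or a test of rescue, therefore needs each line's reagent-only wells as its baseline to keep that shared toxicity in view.

You are asking what the expansion adds within a single line, at similar expression. Both constructs bear the costs of delivery and expression, and those are exactly what you want the division to remove.

1. Seed 6-well plates evenly from one cell suspension, with replicate wells for each construct.
2. Lipofect 200 ng of Q25 or Q97 plasmid per well, using equally pure preparations and the same amount of reagent.
3. At 48 hours, save the medium, detach the remaining cells and combine the two, so that dead cells stay in the sample.
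4. Add an exclusion dye that your cytometer can distinguish from GFP and mCherry. Acquire all samples with identical settings and gates.
5. Use the mCherry signal to confirm that transfection efficiency and expression remain comparable in that run, and that plenty of cells are transfected.
6. Average the live fractions of the replicate wells, then calculate Q97 viability ÷ Q25 viability.
7. Repeat with independent transfections on separate days, and calculate a confidence interval from the daily ratios.

A ratio reliably below one means that the expansion adds toxicity. A ratio close to one means that you have detected no extra toxicity over Q25, which would fit the similar harm that normal and expanded exon 1 do to SerpinB2 knockouts. Go ahead as planned, and report the ratio as the added effect of repeat length in this line.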